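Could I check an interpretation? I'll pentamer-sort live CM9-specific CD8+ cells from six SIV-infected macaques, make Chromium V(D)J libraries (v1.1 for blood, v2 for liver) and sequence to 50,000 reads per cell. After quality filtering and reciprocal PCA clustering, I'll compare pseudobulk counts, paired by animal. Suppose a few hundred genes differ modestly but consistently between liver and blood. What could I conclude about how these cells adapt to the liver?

I first wonder what each step does besides its job. The pentamer cross-links T cell receptors and can induce activation genes, but both tissues receive it, and cold staining should keep that small. Liver preparation is less symmetrical: any warm digestion can induce FOS, JUN and heat-shock transcripts within an hour, which could explain dozens of hits.

Then I come to the kits. Assuming these include 5′ expression libraries, v1.1 and v2 differ in sensitivity and gene-specific recovery, and every blood sample gets one while every liver sample gets the other. The bias need only be a few tens of percent per gene to produce modest hits, which is quite plausible. Equal depth cannot equalise capture, and reciprocal PCA aligns clusters without correcting the raw counts used for pseudobulk. Pairing removes animal differences, while the kit effect repeats in all six pairs and looks reassuringly consistent. No covariate can separate it from tissue.

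So I couldn't conclude that these genes reflect liver adaptation. Large residency changes, such as higher CXCR6 with lower S1PR1 and SELL, would be more credible, but the modest list would mix biology with processing. I'd use one kit, sequence the tissues together and mock-process blood like liver. If the libraries already exist, I'd run split samples through both kits and confirm candidates by flow cytometry.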